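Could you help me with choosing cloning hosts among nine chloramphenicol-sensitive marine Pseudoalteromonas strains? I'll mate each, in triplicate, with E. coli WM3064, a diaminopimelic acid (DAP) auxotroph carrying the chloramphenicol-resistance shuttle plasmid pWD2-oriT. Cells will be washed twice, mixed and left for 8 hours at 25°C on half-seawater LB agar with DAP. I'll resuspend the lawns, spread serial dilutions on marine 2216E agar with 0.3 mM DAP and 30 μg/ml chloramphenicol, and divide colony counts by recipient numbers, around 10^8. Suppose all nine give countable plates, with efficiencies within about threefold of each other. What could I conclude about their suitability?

The detail that stands out is the 0.3 mM DAP in your selective plates. WM3064 is useful because withholding DAP removes the donor after mating. Your plates supply it, and the donor is chloramphenicol resistant because it carries pWD2-oriT. E. coli can grow at the salinity of 2216E and at 25°C, so nothing reliably selects against it.

This is a large effect. The lawns will probably contain roughly 10^8 or more donors, whereas transconjugants are usually a small fraction of recipients. At an illustrative efficiency of 10^-4, you would have 10^4 transconjugants among about ten thousand times as many donors. Spontaneously resistant recipients would be negligible by comparison. The dilutions that give countable plates will therefore show mostly or entirely E. coli, and agreement within threefold is just what you would expect from using the same donor in every mating. Even a strain that accepts no plasmid could look suitable.

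You could conclude nothing about their suitability from these counts. Keep DAP in the mating agar, but wash the recovered cells and select on 2216E with chloramphenicol and no DAP. Plate donor-only and recipient-only controls, which should be blank or nearly so, then restreak several colonies per strain and confirm Pseudoalteromonas identity and the plasmid by PCR. Rank the hosts on those counts, and check that the best ones maintain the plasmid.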